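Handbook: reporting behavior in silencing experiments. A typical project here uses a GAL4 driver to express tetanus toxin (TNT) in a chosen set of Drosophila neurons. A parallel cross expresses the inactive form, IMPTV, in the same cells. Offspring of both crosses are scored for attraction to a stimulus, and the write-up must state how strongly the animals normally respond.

1. Add a background-matched group expressing neither toxin, carrying UAS-TNT and the driver's empty landing site. IMPTV can itself weaken behavior, leaving scores between those of normal and silenced animals.
2. Test all three groups together, so that day-to-day variation cannot mimic impairment.
3. Report the non-expressing mean as normal, because the IMPTV mean may be an underestimate.
4. Give non-expressing minus IMPTV with a confidence interval, since the shortfall varies and is sometimes absent.
5. If you cannot add the group, write that normal attraction is unmeasured and may be higher. No general correction exists.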